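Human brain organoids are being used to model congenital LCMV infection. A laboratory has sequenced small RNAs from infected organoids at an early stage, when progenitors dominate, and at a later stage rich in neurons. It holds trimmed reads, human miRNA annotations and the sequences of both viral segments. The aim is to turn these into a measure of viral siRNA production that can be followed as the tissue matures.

Viral reads of siRNA size have more than one source. Dicer cuts double-stranded RNA into pieces of about 22 nt, and its likely LCMV products concentrate near segment ends. Those same ends yield abundant fragments, probably from viral mRNAs, that appear largely independent of Dicer. These typically consist of one non-templated 5′ G and 19 templated bases, but longer versions occur.

The 21–23-nt total is therefore T = F + U, where F counts terminal reads with the added G and U counts the rest. A change in T could come entirely from F. RISC purification retains both classes, while masking the termini removes likely siRNAs along with F. The useful distinction is the G itself.

It follows that alignment must preserve that base, which end-to-end mapping loses with the read or records as a mismatch. Map 18–32-nt reads to the human genome and complete viral segments together, using STAR locally with no splicing, at least 16 matches, a mismatch fraction up to 0.1, and both length-scaled thresholds at zero. Because the termini are similar, retain multimappers and count each once. Because clipped bases belong to the molecule, accept up to three and include them in its length.

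Now list the commonest reads by position, strand, length and extra bases. Assign a 21–23-nt read to F if it starts at any of the four termini with the added G. Reverse-strand records show a trailing C, and some references already include the base. With M host miRNA reads, the estimate is 1,000,000 × U ÷ M. Give 1,000,000 × T ÷ M alongside it, since this inferred filter may discard real siRNAs.

Finally, Dicer cleavage predicts a peak near 22 nt on both strands. Without one, U represents only siRNA-sized candidates. Check phasing by tallying each strand's 5′ positions modulo 22, segment-wide and in the terminal 100 nt, and verify that one sequence does not drive it. Compare Dicer-deficient material where available.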